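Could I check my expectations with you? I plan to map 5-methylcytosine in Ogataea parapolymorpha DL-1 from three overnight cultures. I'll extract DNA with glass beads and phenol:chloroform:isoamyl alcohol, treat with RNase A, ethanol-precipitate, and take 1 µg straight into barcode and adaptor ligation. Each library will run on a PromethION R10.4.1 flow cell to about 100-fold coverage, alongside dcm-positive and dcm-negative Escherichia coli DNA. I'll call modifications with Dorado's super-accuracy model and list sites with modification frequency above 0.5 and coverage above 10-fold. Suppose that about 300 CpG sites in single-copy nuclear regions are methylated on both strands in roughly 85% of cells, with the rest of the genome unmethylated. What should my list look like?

The genome is roughly 9 Mb, with about four million cytosines across both strands. The 300 methylated CpGs contribute 600 of these. At 100-fold total coverage, each strand receives about 50 reads, of which about 42 should be methylated. Allowing for missed calls, measured frequencies should centre near 0.8, with a sampling standard deviation of roughly 0.06. The 0.5 threshold lies about five standard deviations lower, so losses should be confined to poorly covered or difficult contexts.

Material is unlikely to run out. One microgram represents roughly 100 million genomes, or 150 to 300 fmol if bead beating leaves fragments of 5 to 10 kb. The required 0.9 Gb is small beside a flow cell's tens of gigabases. Residual RNA could inflate an absorbance reading, but even a severalfold overestimate leaves enough DNA, assuming the ligation workflow includes its usual end preparation. There is no amplification to erase methylation.

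False calls matter more, because unmethylated cytosines outnumber methylated ones roughly 7,000 to one. Random errors of around 1% will essentially never affect more than half of 50 reads. Systematic errors in particular sequence contexts can, but they would have to affect about one CpG in 1,500 to rival the true signal within CpGs, and they should seldom give high frequencies on both strands. The dcm-negative DNA estimates this background, while the dcm-positive DNA checks sensitivity at CCWGG, provided an all-context 5mC model is used.

The list should therefore recover nearly all 300 sites, appearing as about 600 entries in adjacent, opposite-strand pairs, or about 300 if strands are merged. Most frequencies should fall between 0.7 and 0.9, with coverage near 50 per strand or 100 merged. Any additional miscalls should tend to be unpaired, nearer the threshold or outside CpG.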